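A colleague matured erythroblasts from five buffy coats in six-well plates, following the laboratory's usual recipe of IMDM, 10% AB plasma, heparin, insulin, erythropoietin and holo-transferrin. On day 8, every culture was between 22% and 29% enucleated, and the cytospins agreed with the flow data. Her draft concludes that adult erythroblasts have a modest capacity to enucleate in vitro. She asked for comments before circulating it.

Most people would first try extra plasma or a different feeding schedule, then accept the conclusion if little changed. Yet all those cultures would still share IMDM, which can itself limit differentiation. Plasma at 10% does not correct its unphysiological nutrient and salt levels, and close agreement among donors cannot expose a handicap common to them all. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while producing more cells.

She should run at least three donors in both bases, side by side. Each needs 2% human serum, 3 U/mL erythropoietin and 500 µg/mL holo-transferrin, without insulin or heparin. Seeding density should match, as should medium changes on days 3 and 6. The deciding number on day 8 is viable cells × enucleated fraction ÷ cells seeded, with expelled nuclei excluded. This also checks an advantage that so far has narrow support.

If she cannot repeat the work, the draft should say: "About a quarter of cells enucleated by day 8 in supplemented IMDM, and the basal medium probably limited this rate."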